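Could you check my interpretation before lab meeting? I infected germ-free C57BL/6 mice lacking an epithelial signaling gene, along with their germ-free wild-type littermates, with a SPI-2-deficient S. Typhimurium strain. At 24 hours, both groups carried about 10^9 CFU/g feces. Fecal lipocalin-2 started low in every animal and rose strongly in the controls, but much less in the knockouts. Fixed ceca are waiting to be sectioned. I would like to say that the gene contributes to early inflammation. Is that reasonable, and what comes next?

Yes, that is a reasonable reading. Heavy colonization with weak early inflammation can mislead when a SPI-2 mutant is given to specific-pathogen-free mice after streptomycin. The community that survives the drug influences how quickly colitis starts, so a difference between colonies can pass for a gene effect. In that setting, ampicillin pretreatment with a resistant strain is more dependable.

Your animals were germ-free, so they had no resident community to differ between groups. They need no antibiotic pretreatment, and you can proceed with the ordinary analysis.

1. Compare log-transformed lipocalin-2 between genotypes, treating each mouse as one observation and accounting for litter and cage where possible.
2. Plot the bacterial counts alongside it, to show that the weaker response occurred at a similar luminal load.
3. Have the cecal sections scored blind, to see whether tissue pathology agrees with the fecal marker.
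4. Confirm the result in independent litters under the same conditions.

If the histology agrees, report that the gene contributes to day-one inflammation in this germ-free infection model.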